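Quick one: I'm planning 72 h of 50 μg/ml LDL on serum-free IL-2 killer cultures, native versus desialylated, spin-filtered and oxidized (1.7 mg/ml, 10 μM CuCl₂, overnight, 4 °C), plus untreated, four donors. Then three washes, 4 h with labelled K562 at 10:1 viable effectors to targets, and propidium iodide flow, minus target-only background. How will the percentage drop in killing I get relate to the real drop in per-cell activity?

Let's start with what sits in each well. The modified LDL could kill effectors over 72 hours, and fewer live killers would look like weaker killers. But we set 10:1 on viable cells after treatment, and the target label keeps dead effectors out of the score. To fake a halving, about half of the cells counted as viable would have to be failing already. That is unlikely here, since copper oxidation at 4 °C should be mild, and three washes remove free LDL.

Next we draw killing against activity. The curve bends because each target can die only once. With a rough random-hit model, the fraction killed is 1 − exp(−a), where a is proportional to per-cell activity. Halving that activity takes 40% killing to about 23%, a 44% drop, but takes 80% to about 55%, only a 31% drop. So the bend matters mainly near the ceiling.

We should therefore expect the relative drop in killing to track the real drop in average activity per viable cell, understating it modestly when control killing is around 50% or less. If a donor kills much more strongly, we should compare −ln(1 − fraction killed), after dividing the background-subtracted value by the fraction of targets alive in the target-only tube, or use a lower effector ratio.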